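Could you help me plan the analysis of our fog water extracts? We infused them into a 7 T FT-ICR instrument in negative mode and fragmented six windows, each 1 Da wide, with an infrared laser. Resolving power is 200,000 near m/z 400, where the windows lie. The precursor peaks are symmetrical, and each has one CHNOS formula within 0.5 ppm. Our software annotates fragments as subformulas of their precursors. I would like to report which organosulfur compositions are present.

Your peaks are 2 mDa wide (400/200,000), and their formulas are unique only among five elements. An ion containing P, Cl or F could share a CHOS peak without visibly distorting it, and your software would discard the fragments that betray it.

Export all fragments, annotated or not, and recalibrate on CO₂ and H₂O losses. Within each window, subtract every measured product mass from every singly charged precursor mass. Compare these differences with a large negative-mode loss list that includes phosphorus and halogen losses. Begin at ±0.2 mDa and adjust using standards.

Before filtering, separate the matches that fit each formula from those that contradict it. If a contradiction such as HCl loss recurs more often than decoy losses and survives changes in tolerance, mark the peak as possibly mixed or misassigned. Reassign it with P, Cl and F allowed, then seek confirmation from longer transients or ³⁷Cl isotopologues.

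Support for this approach is limited and comes from collisional fragmentation, so check that phosphorus and halogen standards give the expected losses under your laser.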